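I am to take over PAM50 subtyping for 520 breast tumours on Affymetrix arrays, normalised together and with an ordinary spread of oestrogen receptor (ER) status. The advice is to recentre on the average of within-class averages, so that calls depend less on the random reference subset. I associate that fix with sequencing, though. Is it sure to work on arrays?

Yes, I can rely on it to improve repeatability, though a few calls will still vary. Affymetrix calls change with the subset drawn, as a shifted reference tips tumours poised between two centroids, and recentring reduces that disagreement on these arrays too. My cohort is large, representative and uniformly normalised, so I have no need for a pilot.

For the opening pass, I'll sample 72 ER-positive and 48 ER-negative tumours, take their gene medians away from every array, and pick each tumour's best centroid by Spearman correlation.

The improvement comes from rebuilding the reference. I'll group all 520 original log2 profiles by those labels, calculate a mean profile per subtype, and take the plain average of those profiles. Normal-like stays out if it has only a handful of members. That average gets subtracted from the original values before I classify once more.

I'll deliver the second classification, mark the close contests, and file the reference for further arrays of this type processed in the same way.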